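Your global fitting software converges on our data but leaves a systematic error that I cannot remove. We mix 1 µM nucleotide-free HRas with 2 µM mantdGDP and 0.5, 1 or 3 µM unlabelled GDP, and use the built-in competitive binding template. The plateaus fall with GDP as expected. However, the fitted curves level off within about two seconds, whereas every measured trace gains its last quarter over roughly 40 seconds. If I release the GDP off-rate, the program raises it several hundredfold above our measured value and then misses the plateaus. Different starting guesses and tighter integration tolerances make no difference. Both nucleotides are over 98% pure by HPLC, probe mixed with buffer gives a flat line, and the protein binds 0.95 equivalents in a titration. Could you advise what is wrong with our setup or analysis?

Most likely the template is missing a slow step in the protein. It assumes one population binding in one step, so it can only produce a slow phase through nucleotide exchange, which explains the inflated GDP off-rate. Keep that fixed at your measured value and consider these causes, in order:

1. About a quarter of the nucleotide-free HRas must slowly change conformation or leave an oligomer before it can bind. A titration allows time for this, so it would still give 0.95 equivalents. Write a custom model with a nonbinding form that converts reversibly to the binding form, equilibrated before mixing. Start with 25% nonbinding and a conversion rate of 0.08 per second.

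2. The complex slowly rearranges to a brighter state. In that case, add a step after binding for both nucleotides, with separate fluorescence coefficients for the two mant complexes. This is less likely because the known Ras binding isomerisation is much faster at room temperature.

3. Exchange really is fast because free magnesium is low. This is only plausible if your off-rate was measured in a different buffer. Check for EDTA carryover and use 5 mM magnesium chloride in both syringes.

To distinguish them, record two 100-second traces without GDP. First use your current concentrations: if the slow phase disappears, it came from exchange. Otherwise, mix 2 µM HRas with 0.2 µM probe. Under the first explanation, the ready protein captures all the probe and the slow phase largely vanishes. Under the second, it remains about a quarter of the signal.

Include both traces in the global fit, with logarithmic sampling so that the tail does not dominate. If the nonbinding form is responsible, fresh gel filtration and less time in a warm syringe may reduce it.

Should the mechanism remain unclear, add an exponential with a shared rate and report it as empirical. Your association constants are usable if they hold steady across these treatments.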